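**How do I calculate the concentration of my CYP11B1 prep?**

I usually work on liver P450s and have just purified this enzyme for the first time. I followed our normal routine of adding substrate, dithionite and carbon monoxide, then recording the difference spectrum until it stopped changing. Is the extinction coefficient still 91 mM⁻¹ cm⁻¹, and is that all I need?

**Best answer:** The coefficient holds, but your result will be low. Even with saturating substrate, dithionite leaves some CYP11B1 unreduced and unable to bind CO.

Swap the substrate for 5 mM Cymal-5, which lets wild-type enzyme convert fully. Before trusting the difference signal, check the absolute spectrum: you want a 448 nm peak, no leftover 392 nm band and no 420 nm bump.

You can also skip dithionite and CO. Add 400 µM 11-deoxycorticosterone to pure enzyme, confirm that it turns fully high spin, and use ε393 = 96 mM⁻¹ cm⁻¹.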